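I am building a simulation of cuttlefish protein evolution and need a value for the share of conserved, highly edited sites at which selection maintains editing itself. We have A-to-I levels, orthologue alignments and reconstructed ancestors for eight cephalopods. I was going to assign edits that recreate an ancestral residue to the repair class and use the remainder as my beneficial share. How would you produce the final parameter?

That shortcut would build a historical label into your model as a fitness effect. Restorative editing can be useful, and nonrestorative sites can favour genomic G. Estimate your parameter from missing substitutions across all sites.

For each lineage, infer ancestral editing without the descendant being scored. Count recoding and synonymous sites exceeding 10% editing (N, S) and those under 5% (Nw, Sw). If editability has no value, weak sites favour A, and stronger unwanted editing is removed at least as efficiently, no more than NA = S × Nw/Sw strong sites favour A. The rest should become G at least neutrally.

Simulate replacements around NA × RN + (N − NA) × RS, where RN and RS are background nonsynonymous and synonymous A-to-G rates, including uncertainty in rates and counts. If you observe too few, remove a never-substituting share of N until the simulated median matches. That share is your estimate.

Published coleoid results conflict, so re-estimate it with different species and, separately, different criteria for ancestral editing. Run your model across the resulting range.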